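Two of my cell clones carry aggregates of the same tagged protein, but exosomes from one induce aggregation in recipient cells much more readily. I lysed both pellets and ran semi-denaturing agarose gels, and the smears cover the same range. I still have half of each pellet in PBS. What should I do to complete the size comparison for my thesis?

Cross-link the remaining intact exosomes with 0.005% glutaraldehyde for 15 minutes at 37°C, using equal amounts of tagged protein. Quench with Tris, and only then add SDS for polyacrylamide electrophoresis and blotting. Compare how the signal divides among monomer, short oligomers, and large multimers. Your agarose gels lose detergent-sensitive assemblies and blur small ones, so they can make different cargoes look identical.

Alongside, cross-link exosomes and lysate from a clone whose protein is entirely soluble. Its exosomes can smear while its lysate remains monomeric, and without them you could mistake that background for aggregates.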